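Finding hardly any ricinoleate attached to coenzyme A, you might decide that an enzyme in yeast membranes rejects this fatty acid. In fact it prefers it, but neighbouring yeast enzymes break the product apart before it can be collected.

Change can also be slow. Particles of peptide and messenger RNA may lose much of their toxicity to cells over weeks of refrigeration, probably as free peptide is taken out of solution by some unconfirmed route. Both preparations go on changing while their components remain together.

**Exercise**

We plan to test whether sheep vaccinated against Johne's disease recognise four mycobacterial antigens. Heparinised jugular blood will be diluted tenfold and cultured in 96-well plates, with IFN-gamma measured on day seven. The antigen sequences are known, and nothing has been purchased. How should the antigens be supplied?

**Solution**

Sheep blood, like the yeast membranes, carries enzymes of its own, and the antigen, like the stored peptide, may become less available with time. If proteases remove it while T cells still need stimulation, a recognised antigen will score as negative. Nothing collected at harvest can replace that lost stimulation, so the antigen itself must last.

In human whole blood, overlapping peptides can work overnight yet fail over a week, probably through degradation, while recombinant proteins remain effective. Findings are inconsistent even there, so treat this as a suspicion in sheep. Plan on protein, starting at 5 µg/mL with endotoxin below about 0.1 EU/mL. Before ordering all four, test a known antigen in both forms, overnight and for seven days, in vaccinated and unexposed sheep. If its peptides respond only overnight, restrict pools to short assays.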